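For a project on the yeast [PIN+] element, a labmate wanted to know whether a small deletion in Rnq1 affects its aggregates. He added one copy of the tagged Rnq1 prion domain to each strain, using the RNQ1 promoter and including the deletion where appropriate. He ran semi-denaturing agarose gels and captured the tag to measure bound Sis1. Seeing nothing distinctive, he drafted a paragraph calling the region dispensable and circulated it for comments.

Calling the region dispensable credits Rnq1 with the behaviour of a mixture of Rnq1 and an added fragment. With Sup35, a tagged prion-domain fragment can conceal a mutation's effect on aggregate size despite the very precautions taken here. That knowledge comes from one deletion in one strong [PSI+] background, so whether it extends to Rnq1 needs testing. At present, the draft can claim only that no difference was detected while the fragment was expressed.

The essential revision is a gel of wild type and deletion strains lacking the added construct. Confirm similar Rnq1 abundance and probe with an Rnq1 antibody. Whatever this pair shows should become the paragraph's conclusion about size.

For the Sis1 work, switch to full-length Rnq1 with a small epitope and the corresponding allele. The site used in Sup35, between M and C, does not transfer directly, so the position needs checking. Load the tagged strains next to the untagged ones, and require a difference of the same sign and similar size.

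Binding also needs correcting for unaggregated bait. Obtain the soluble fraction, s, by dividing the Rnq1 signal that enters an SDS-polyacrylamide gel after heating in SDS at 53°C by that after 100°C. These are Sup35 conditions, so verify that the lower temperature leaves Rnq1 aggregates intact and that prion-free lysate gives s near one. Then report co-captured Sis1 / [captured Rnq1 × (1 − s)].

Should the untagged smears barely differ, test seed recovery without any tracer, provided you can count [PIN+] seeds reliably. Start from 3 mM guanidine hydrochloride for about 12 hours, checking that cells remain uncured, then wash and count at intervals. If conversion is unaffected, lagging recovery plus enlarged aggregates and a greater soluble pool points to poor fragmentation. A partially active Hsp104 allele may expose the defect further, whereas steady-state counts alone could look normal.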